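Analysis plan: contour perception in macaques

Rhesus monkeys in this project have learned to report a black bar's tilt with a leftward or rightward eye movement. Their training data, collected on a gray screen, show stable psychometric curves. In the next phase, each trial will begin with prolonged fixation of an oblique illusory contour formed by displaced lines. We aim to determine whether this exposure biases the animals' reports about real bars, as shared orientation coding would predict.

The primary outcome will be the aftereffect for a bar surrounded by inducer-like lines. The training screen alone is unsuitable, because changing backgrounds between adaptation and test can conceal transfer even when luminance is equated.

The primary background will reproduce the inducers' orientation, width, spacing, luminance and aperture, using continuous lines at interleaved positions. A control will end the lines raggedly short of the bar. Uniform gray and jittered orthogonal segments will provide luminance-matched comparisons, with segment length totaling that of the control.

For each animal and background, we will fit P(clockwise) = 1/(1 + exp(−a(x − b))), with x denoting orientation. The aftereffect will be adapted b minus that background's unadapted b. Block order will be counterbalanced.

We will test the matched-minus-mismatched difference within animals and examine a for reduced discriminability. Bar-to-bar adaptation will provide a reference, but dividing by it cannot correct a mismatch.

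Support for this approach comes from few observers, so its size in monkeys will be estimated afresh. A null confined to gray will not count as evidence of separate coding.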